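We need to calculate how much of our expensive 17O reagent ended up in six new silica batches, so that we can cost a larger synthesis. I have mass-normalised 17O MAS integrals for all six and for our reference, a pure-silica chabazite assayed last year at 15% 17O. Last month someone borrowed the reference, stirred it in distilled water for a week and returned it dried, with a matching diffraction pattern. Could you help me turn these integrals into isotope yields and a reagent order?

The 17O signal of a pure-silica zeolite follows its current enrichment, and liquid water changes that enrichment while leaving diffraction almost untouched. Hydrophobicity does not stop the bonds from breaking and re-forming. Your reference may have lost up to about half its label. Using 15% could therefore nearly double your apparent yields and leave you with half the reagent you need.

Recalibrate before ordering, because that loss is only a rough inference from uptake behaviour.

1. Compare the dried reference with a standard of known enrichment that has stayed dry, using identical short-flip-angle acquisitions. Alternatively, have it assayed again.
2. Calculate its present enrichment as the standard's enrichment multiplied by the ratio of reference to standard signal per milligram of silica.
3. Calculate each batch's enrichment from this new value in the same way. If the reference has been unchanged since you measured the six, your existing integrals remain usable.
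4. Multiply each enrichment, less natural abundance, by the moles of oxygen in the batch, and divide by the moles of excess 17O supplied.

Base the order on those yields, with a margin for calibration uncertainty, and keep the reference dry.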